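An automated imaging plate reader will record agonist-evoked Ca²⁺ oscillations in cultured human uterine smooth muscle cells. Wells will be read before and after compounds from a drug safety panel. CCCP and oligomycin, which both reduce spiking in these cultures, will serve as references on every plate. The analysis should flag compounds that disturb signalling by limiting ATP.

Labelling every oligomycin-like response "ATP depletion" could misclassify compounds, since oligomycin can curb spiking through reactive oxygen species (ROS) while CCCP acts through depolarization.

We will therefore plate both references and vehicle with and without the mitochondrial antioxidant MitoTEMPO (10 µM), comparing 1 − after/before across independent cultures. Matching wells will report total ROS and superoxide. A reference that raises ROS and shows antioxidant rescue will be classed as at least partly oxidative. Any ATP label will require an ATP assay. Evidence elsewhere is mixed, so this check precedes screening.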